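Dear student,

A membrane biochemist would naturally assume that extracting with detergent both cold and warm covers every possibility. Yet cold leaves even loosely bound raft proteins in place, and warmth frees even tightly bound ones. A mutant's weaker attachment may show only in between.

Similarly, bacterial colonies that report protein binding by colour can look normal despite weakened binding, possibly because membrane tethering concentrates the partners enough to max out the signal. Testing the untethered domains can expose the loss. Both standard tests leave partial defects little room to show.

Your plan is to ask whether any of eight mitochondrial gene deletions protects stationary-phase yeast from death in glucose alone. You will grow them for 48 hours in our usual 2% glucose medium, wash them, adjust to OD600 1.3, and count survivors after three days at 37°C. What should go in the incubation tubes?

You are choosing a test's strength, and an extreme choice flattens differences. Glucose is your temperature dial, and death your colour. At the habitual 2%, a protective deletion could look useless, perhaps because excess sugar kills by other routes.

You needn't seek a halfway response, though. Killing is already full near 10 mM, where rescue can be a thousandfold greater than at 2% (110 mM). With 2% sorbitol throughout, try wild type at 0, 2, 4, 6, 8, 10, 20 and 110 mM. Test the deletions where the plateau begins and at 110 mM before dismissing any.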